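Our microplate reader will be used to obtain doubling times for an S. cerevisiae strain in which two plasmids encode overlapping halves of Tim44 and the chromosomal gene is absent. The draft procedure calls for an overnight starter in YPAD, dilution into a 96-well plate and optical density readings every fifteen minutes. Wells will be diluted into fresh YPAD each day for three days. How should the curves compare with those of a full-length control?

The split strain grows more slowly than the control, but the draft procedure could narrow the gap, even on the first day. Full-length Tim44 can reappear after one night in nonselective medium, and optical density cannot show which form the cells are using. Use the following procedure.

1. Start from several verified colonies on plates selecting for both plasmids. Viability alone will not preserve the split arrangement, because an intact gene also keeps cells alive.

2. Replace YPAD with glucose medium selecting for both markers in the starter, the wells and every daily dilution. Each is a period of propagation, so a selective stock plate does not cover them.

3. Grow at 30°C and dilute often enough to stay in log phase. Under this set of conditions, full-length protein is undetectable in mitochondria. Selection is probably responsible, but that is unproven, so keep the other conditions as well.

4. Use a full-length control carrying the same two markers. Both strains can then share a medium and a starting density.

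5. Subtract the blank and fit the natural logarithm of optical density against time over the exponential range. Doubling time equals ln(2) divided by the slope. Fit each passage separately, because an average would hide a strain that is speeding up.

6. Collect cells from the starter and the final passage, pooling wells from the same colony if you need more material. Immunoblot them beside the full-length control with antibodies that detect both halves and intact Tim44. A steady curve is no substitute, as intact protein could have been present from the first reading.

7. Reject curves from any split culture with a full-length band, and repeat from a verified colony. Do not describe its faster growth as improved performance of the halves.

Report doubling times from the cultures that show both fragments and no intact protein.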